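When unlike parts are measured together, a large change in one can be diluted or cancelled by the others.

Dilution probably explains why gene editing of a plasmid, a small DNA circle, looks weak in whole zebrafish embryos. Copies in the nuclei are edited, but those outside probably escape and swamp the signal, so a working reagent seems inactive.

Cancellation occurs when immune cells called dendritic cells are depleted from inflamed mouse lungs. The conventional kind declines while an inflammatory kind accumulates, and a count covering both suggests that nothing has happened.

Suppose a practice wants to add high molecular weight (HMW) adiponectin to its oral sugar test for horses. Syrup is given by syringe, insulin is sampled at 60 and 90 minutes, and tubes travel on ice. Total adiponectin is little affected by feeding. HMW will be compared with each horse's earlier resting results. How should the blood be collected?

Here too, what is known about a mixture may fail for one member of it.

| Mixture | Part of interest | Remainder |
|---|---|---|
| All plasmid | Nuclear copies | Cytoplasmic copies |
| All dendritic cells | Conventional cells | Inflammatory cells |
| Total adiponectin | HMW form | Smaller forms |

The rows share arithmetic only. It is a separate, unexplained fact that glucose given in feed raises equine HMW by around 20–50% within two hours while the total appears unchanged. Syrup is untested, but a similar rise would make an unchanged horse seem improved.

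Draw HMW immediately before dosing, after at least three hours without hay or concentrates, and keep those conditions at every visit. Do not enter post-syrup values in a series of resting results. To learn whether syrup has the effect, subtract each horse's pre-dose value from its 90-minute value and apply a Wilcoxon signed-rank test to the differences.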